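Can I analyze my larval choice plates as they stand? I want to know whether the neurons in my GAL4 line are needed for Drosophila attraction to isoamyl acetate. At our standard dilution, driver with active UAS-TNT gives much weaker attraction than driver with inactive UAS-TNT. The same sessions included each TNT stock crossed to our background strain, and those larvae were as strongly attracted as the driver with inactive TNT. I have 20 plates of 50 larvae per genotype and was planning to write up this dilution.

Yes, keep your dilution and go ahead.

An active-versus-inactive comparison misleads when the active TNT strain is poorly attracted even without a driver. That can apparently happen despite backcrossing, and at a dose that gives maximal wild-type attraction. In that case, you would need to find a concentration at which the controls respond normally before testing silenced animals. The evidence comes from just one odorant and assay, so what counts is how your own stocks behave. Your active stock crossed to the background strain was fully attracted, at this dilution and in these sessions. There is no strain deficit to escape, and a new dose series is unnecessary.

The analysis is the ordinary one.

1. Calculate (O − S)/(O + S) for every plate, with O the number of larvae in the odor zone and S the number in the solvent zone. Treat plates as your replicates.
2. Run a two-way ANOVA with driver presence and TNT form as the factors.
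3. Use post-hoc tests to confirm that driver with active TNT is lower than both driver with inactive TNT and active TNT alone. You already have the plates for this.
4. Give the effect with a confidence interval, calculated as (driver with active − driver with inactive) − (active alone − inactive alone). Your second bracket is near zero, so the estimate will be about the difference you first noticed.
5. Support the result as you would any silencing experiment. Check that an unrelated driver with active TNT preserves attraction, and, if a suitable receptor mutant exists, see whether it agrees.

Provided those checks bear out what you describe, your reading is right, and the neurons are needed for normal attraction to isoamyl acetate at this dilution. Put the concentration in the claim, because a different dose may recruit other pathways even if it attracts wild-type larvae equally well.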